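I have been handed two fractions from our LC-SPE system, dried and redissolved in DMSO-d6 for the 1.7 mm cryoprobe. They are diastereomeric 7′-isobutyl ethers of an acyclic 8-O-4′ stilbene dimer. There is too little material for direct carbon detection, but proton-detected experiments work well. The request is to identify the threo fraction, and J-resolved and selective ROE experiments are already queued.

I doubt the queue will answer this. In DMSO-d6, such isomers have practically the same H-7′/H-8′ coupling, however precisely I measure it, and ROE fails too. Having no 7′-hydroxyl does not rescue the ethers, probably because the central bond still rotates.

I need carbon shifts, which I can obtain indirectly. I will run identical HSQC experiments with a narrow carbon window and enough increments to resolve a few tenths of a ppm. HMBC will establish which signal is which. I expect C-7′ near 84 ppm and C-8′ near 82 ppm, opposite to their order in alcohols. Whichever fraction has both about 0.5–1 ppm further downfield gets my provisional threo label.

Afterwards I will recover both samples and read their H-8′ doublets in acetone-d6. For alcohols, threo should show the larger splitting, roughly 7 against 6 Hz, but that is untested for ethers. I will therefore ask for the corresponding alcohol pair to check that the two criteria agree. Any conflict leaves my relative assignment tentative.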